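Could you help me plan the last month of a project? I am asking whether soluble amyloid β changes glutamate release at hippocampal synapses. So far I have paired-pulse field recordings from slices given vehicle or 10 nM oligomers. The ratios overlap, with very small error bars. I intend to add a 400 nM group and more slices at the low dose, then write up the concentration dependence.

Measure release by imaging at both concentrations first. Load terminals with FM1-43 and compare stimulated unloading against vehicle, or use pHluorin. Both bypass postsynaptic receptors and should prevail if the recordings disagree. Analyze the doses separately, because release may rise at 10 nM and fall at 400 nM.

Extra slices cannot remove a bias. Oligomers might desensitize AMPA receptors before stimulation, pushing the ratio up and canceling the drop expected from greater release. That proposal awaits replication, and even desensitization's normal contribution is disputed, so your own controls must guide you.

Spend the remaining time on a secondary test:

1. Equilibrate all comparison groups in 100 µM cyclothiazide for at least 10 minutes to block desensitization, matching solvent and duration.
2. Keep parallel slices without it to distinguish its effects from drift.
3. Record at 25 and 50 ms intervals, then again after 30 minutes of oligomers or vehicle.
4. Compare changes in mean second slope divided by mean first slope. A reduced ratio with an enlarged first response suggests more release.

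For now, write that altered release is not excluded.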